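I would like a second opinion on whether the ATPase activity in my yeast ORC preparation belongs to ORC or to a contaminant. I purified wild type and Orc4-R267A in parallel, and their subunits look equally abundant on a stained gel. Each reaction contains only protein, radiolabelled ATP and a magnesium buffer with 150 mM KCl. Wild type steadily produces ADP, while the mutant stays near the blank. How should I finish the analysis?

A hasty verdict would throw out a good control because R267A can bind origins poorly. That defect matters when the mutant stands in for DNA-bound ORC, especially with high salt and competitor, where wild type with ATPγS is the better choice. Your reactions contain no DNA, so origin affinity cannot affect them.

Keep the mutant as your negative control. Subtract the no-protein blank, fit the linear part of each ADP time course, and divide each slope by the amount of ORC. Activity that disappears in the matched mutant preparation can reasonably be assigned to ORC.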